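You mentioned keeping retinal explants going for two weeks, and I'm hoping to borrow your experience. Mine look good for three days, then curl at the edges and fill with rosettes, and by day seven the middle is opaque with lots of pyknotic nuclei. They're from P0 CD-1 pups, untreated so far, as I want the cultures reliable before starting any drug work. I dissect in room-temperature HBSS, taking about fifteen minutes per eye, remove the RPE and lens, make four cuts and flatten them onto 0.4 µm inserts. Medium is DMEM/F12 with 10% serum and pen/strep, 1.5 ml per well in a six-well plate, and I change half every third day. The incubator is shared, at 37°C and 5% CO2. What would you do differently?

I don't have cultures of my own, but my best bet is that yours are too deeply covered and short of oxygen. In order, I'd address these:

- Lower the medium to about 1 ml, all beneath the insert, leaving only a thin film over the tissue. Pooled liquid lets the edges lift and suffocates the center.
- Change half daily, or all of it every other day, since retina burns through glucose. Yellowing between feeds points to this problem.
- Dissect in cold HBSS with calcium, magnesium and glucose, aiming for five minutes per eye. Nicks and folds seed rosettes, so handle only the rim, remove the vitreous and mount photoreceptor side down.
- Keep the water pan full and put sterile water between the wells, as shared incubators dry out.

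Next time, use the faster dissection and feeding for all, and compare 1 ml with 1.5 ml between each pup's eyes. Section at days three and seven. Healthier centers at 1 ml implicate depth, while rosettes mainly near cuts suggest handling.

Some edge rosettes and developmental cell death are normal, so judge the central layering. If that still fails, try leaving the RPE attached using a proteinase K dissection, which helps preserve the outer retina.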